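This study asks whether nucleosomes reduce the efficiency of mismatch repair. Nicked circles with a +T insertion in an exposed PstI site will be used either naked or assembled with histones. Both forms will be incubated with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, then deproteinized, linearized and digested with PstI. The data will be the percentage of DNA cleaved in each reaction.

The primary outcome will be cleavage minus that of a matched polymerase-free reaction, separately for each template, with raw values reported. These controls will retain Msh2-Msh6 and all other nicking factors, because PstI can cut an unrepaired site's insertion-free strand, turning nearby Mlh1-Pms1 nicks on its partner into false product. Controls that prevent nicking would conceal this.

Values obtained without Msh2-Msh6 will not be subtracted, as increased polymerase δ strand displacement can overstate background. Mispair dependence will be judged by loss of repair with mispair-binding-defective Msh2-Msh6(F337A), which still limits displacement.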